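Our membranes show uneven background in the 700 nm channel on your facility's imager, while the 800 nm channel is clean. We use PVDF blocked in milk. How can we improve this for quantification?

The likeliest cause is the membrane, since standard PVDF autofluoresces much more at 700 nm than at 800 nm. Scan an unused piece, wetted in methanol and rinsed, beside your blot. If it is bright, start with step 1. If it is dark, scan another piece after blocking and a third after secondary antibody alone to see where the background enters.

1. Switch to low-fluorescence PVDF or nitrocellulose. Wet PVDF evenly and keep it submerged during incubations.
2. Remove sources of blue dye, which fluoresces at 700 nm. Run off the bromophenol blue front, avoid trays used for Coomassie and label only with pencil.
3. Block for an hour in fully dissolved milk or a commercial fluorescence blocker, leaving Tween out until the antibody steps.
4. Dilute the 700 nm secondary to about 1:20,000 with 0.1% Tween 20, adding 0.01% SDS for PVDF. Wash four times for five minutes, then rinse in plain TBS.
5. If the pattern stays put when you move the membrane, clean the imager glass with water and then isopropanol, and tell us if it persists.

For quantification, put your weaker target in the 800 nm channel, use local background subtraction and confirm linearity with a lysate dilution series. Existing blots may still be usable, but repeat any where patches overlap the bands.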